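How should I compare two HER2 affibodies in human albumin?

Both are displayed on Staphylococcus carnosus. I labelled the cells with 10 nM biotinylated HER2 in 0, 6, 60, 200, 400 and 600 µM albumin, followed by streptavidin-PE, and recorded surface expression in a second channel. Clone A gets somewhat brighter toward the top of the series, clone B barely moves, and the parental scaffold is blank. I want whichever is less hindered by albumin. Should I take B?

Best answer: An unhindered binder does not necessarily give a horizontal line in this assay. Albumin near plasma levels can boost target-dependent fluorescence without touching a blank like your parental scaffold. Clone A might be following that boost, while B loses enough binding to hide it.

To find out, rerun all six concentrations with a third HER2 binder alongside, such as a DARPin that does not bind albumin. Its curve is your baseline. Check your expression tag too, since some staphylococcal vectors use an albumin-binding one.

For each tube, calculate S = (PE − background)/expression. Then calculate R = S/S(no albumin) and Q = R(clone)/R(DARPin). A clone whose Q stays around one tolerates albumin as well as the DARPin does, whereas a sinking Q points toward competition. If A tracks a rising DARPin and B falls short, choose A, without claiming that its affinity improved.

Treat Q as a rough guide. Support for the boost is limited, and nobody should assume it is proportionally equal across proteins. Match HER2 occupancy where you can, and see whether another reference agrees.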